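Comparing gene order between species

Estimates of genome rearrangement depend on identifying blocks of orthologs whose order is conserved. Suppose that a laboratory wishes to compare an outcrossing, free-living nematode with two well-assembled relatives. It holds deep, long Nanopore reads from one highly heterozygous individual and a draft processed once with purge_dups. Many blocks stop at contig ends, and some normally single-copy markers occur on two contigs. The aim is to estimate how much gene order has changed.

Rebuild the genome before comparing gene order, leaving out the reads that belong to haplotigs, the redundant allelic contigs. Divergent alleles produce branches in the assembly graph, so markers appear twice and conserved blocks are cut short. Additional purging cannot recover the missing adjacencies, and incorrect joins would resemble rearrangements. With the alternative reads withheld, the assembler faces fewer branches.

1. Tabulate the draft's length, contig N50, BUSCO completeness and BUSCO duplication.
2. Identify haplotigs with purge_dups.
3. Map the current reads to all contigs, haplotigs among them, so that the alleles compete. Use LAST and then last-split to place each segment uniquely.
4. Remove reads assigned to haplotigs, retaining the rest along with unaligned reads. One plausible, untested treatment of split reads is to remove them when most aligned bases lie in haplotigs.
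5. Assemble the retained reads from the beginning with Flye.
6. Return to step 2 until no haplotigs are found, archiving and scoring each assembly. Set new cutoffs from the coverage histogram every time, since correctly filtered regions now have about half depth.
7. Choose the round that best balances continuity against duplication, and polish it. An earlier round may surpass the last.

Disqualify rounds with an appreciable fall in completeness. Use the draft and related species, scored identically, as the standard, because sound assemblies of fast-evolving animals may reach only about 65%. The unfiltered reads should cover the chosen assembly mostly at full depth, except in hemizygous sex-specific regions and where alleles are too different to align.

Evidence for the procedure is confined to a few tunicate assemblies, without a benchmark against purging and scaffolding, so confirm the improvement over the once-purged draft. It is unnecessary when one purge gives adequate contiguity and low duplication, and unsuitable when half the coverage would not assemble. Because the product is a mosaic, it cannot serve to compare the individual's own two haplotypes.

Finally, recompute the blocks, treating the remaining contig ends as unknown adjacencies.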